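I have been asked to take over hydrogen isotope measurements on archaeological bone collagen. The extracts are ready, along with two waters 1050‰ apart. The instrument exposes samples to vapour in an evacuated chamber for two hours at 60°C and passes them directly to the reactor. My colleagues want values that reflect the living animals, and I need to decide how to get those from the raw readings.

Each reading arises from two kinds of hydrogen. Most stays put, while a small share trades with surrounding water. Any moisture clinging to the sample is measured too, and can masquerade as part of that share.

This may explain why offline methods, which can let samples re-adsorb vapour, supplied most of the familiar 17–25% estimates. My samples never meet air after treatment, so I should start from the online figure of about 6%, with a spread of roughly 5–10%. Even half the older figure would set my expectations too high. My two waters should pull matching aliquots only 60–65‰ apart.

I will split every extract, give each aliquot one water, and divide their difference by 1050α to obtain f, noting which fractionation factor α I use. Next I will compute δex = α(δwater + 1000) − 1000 and report (δtotal − fδex)/(1 − f).

I cannot treat 6% as a constant, because other laboratories get mixed results. My own pairs, run beside keratin and caffeine, will show whether it holds here.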